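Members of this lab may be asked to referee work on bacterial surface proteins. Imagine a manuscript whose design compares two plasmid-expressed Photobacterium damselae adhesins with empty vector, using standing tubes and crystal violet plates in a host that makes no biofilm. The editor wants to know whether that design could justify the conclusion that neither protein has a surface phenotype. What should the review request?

1. Ask for pellet dispersal before accepting a negative conclusion. There is a biofilm-negative strain of this species in which two adhesins each slow dispersal, and both of the manuscript's assays miss that effect.

2. Specify matched pellets, because unequal inputs distort release curves. Authors should centrifuge 5 mL of late-exponential culture, adjusted to OD600 0.5, in 15 mL tubes (3,220 g, 5 minutes, 4 °C).

3. Request a time course, since the difference is one of speed. Intact pellets should roll beneath their supernatant at 33 rpm at room temperature, with OD600 sampled through 120 minutes in three or more independent experiments.

4. Require fully resuspended totals. A mismatch could reflect growth, lysis or remaining clumps and needs resolving first.

5. Check the wording. Delayed release supports "resistance to dispersal". Stronger intercellular binding is only one candidate cause, alongside wall attachment and altered packing.

6. For matching, gradual curves, ask for evidence of surface localization, because a protein that never gets there has not been tested.

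7. Recommend revision, with the claim of no phenotype withheld until these data are supplied.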